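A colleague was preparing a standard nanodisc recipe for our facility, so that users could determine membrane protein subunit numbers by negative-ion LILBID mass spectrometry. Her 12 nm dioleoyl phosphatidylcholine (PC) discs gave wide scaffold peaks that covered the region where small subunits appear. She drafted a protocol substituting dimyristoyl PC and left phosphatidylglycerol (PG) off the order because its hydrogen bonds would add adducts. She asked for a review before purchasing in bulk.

This recipe will probably leave the small subunits hidden. PC retention remains high whether the chains are dioleoyl, dipalmitoyl or dimyristoyl. The reason for excluding PG also fails, since hydrogen bonding and negative charge bring no extra retention on the scaffold. With dioleoyl chains, PC, PG and phosphatidylserine behave alike.

She should try dimyristoyl PG, expecting a little over half the load of PC. An 8 nm disc should remove several more lipids for proteins that fit.

Support for this comes only from empty discs on a single instrument, so a local check should precede the order. She should verify homogeneity by size exclusion, then disrupt empty discs at one fixed laser energy in 50 mM ammonium acetate near pH 7. Using full widths at half maximum on a mass axis, she can compare spread as N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. Differences of one or two are ties unless replicates separate them. The protocol should also require an activity assay, because changing headgroups can alter function and subunit number.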